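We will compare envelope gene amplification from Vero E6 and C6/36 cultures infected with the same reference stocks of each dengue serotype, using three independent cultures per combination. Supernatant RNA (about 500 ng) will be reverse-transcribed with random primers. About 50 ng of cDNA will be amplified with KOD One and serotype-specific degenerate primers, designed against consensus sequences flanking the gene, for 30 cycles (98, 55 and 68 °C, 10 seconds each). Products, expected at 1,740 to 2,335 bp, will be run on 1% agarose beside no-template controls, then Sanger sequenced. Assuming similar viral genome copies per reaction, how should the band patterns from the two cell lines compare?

RT-PCR across the envelope gene relies on intact RNA carrying both primer sites, and supernatants from either host should provide it. Mosquito and monkey cells produce virions with different glycans, lipids and degrees of maturation, but extraction removes those differences. Both lines receive the same stocks, and a short period of growth should introduce at most scattered substitutions, which are unlikely to abolish priming or visibly alter product length.

Off-target amplification deserves consideration because the primers are degenerate and random priming also copies host RNA. C6/36 cells carry integrated flavivirus-like sequences, and some stocks harbour insect-specific flaviviruses. To mimic dengue, however, such a template would need two adequately matched sites, facing each other at about the expected distance. These sequences are only distantly related to dengue, and abundant genuine template should dominate over 30 cycles. Faint extra bands are possible, but a convincing false product is unlikely and would be exposed by Sanger sequencing. No-template controls cannot reveal host products, so uninfected supernatant would be the useful check if any appeared.

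The ten-second extension is short, but KOD One is formulated for roughly five seconds per kilobase at these lengths. The 2,335 bp product is near that allowance and might be somewhat weaker. Any such penalty would apply equally to both cell lines, and extending to 15 or 20 seconds would address it.

With similar genome copies per reaction, the two cell lines should give essentially the same pattern: one dominant band at the predicted size for each serotype, between 1,740 and 2,335 bp, with blank no-template lanes. Size and brightness may differ between serotypes, but each serotype should match across hosts and sequence as the expected dengue envelope gene. Small intensity differences in this endpoint assay would not demonstrate a host effect.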